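A liver researcher would naturally expect carbon tetrachloride to injure any mouse whose liver stains for the enzyme that activates it. Yet mice lacking Wnt signals from their blood vessels can keep some staining and escape detectable injury, possibly because the stained cells activate too little.

Likewise, fluorescence showing that two fusion proteins associate at a nerve terminal suggests readiness to release transmitter. It persists when their third partner is cut and release stops, probably because the pair still binds. Both signals certify only a prerequisite.

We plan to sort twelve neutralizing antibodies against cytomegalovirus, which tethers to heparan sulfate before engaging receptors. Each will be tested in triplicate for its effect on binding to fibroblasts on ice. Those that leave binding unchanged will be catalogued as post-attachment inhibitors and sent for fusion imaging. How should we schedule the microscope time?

The schedule depends on a first step vouching for a whole process, and such evidence stays normal when something later fails. Cold binding, like the stain or the fluorescence, may report just the prerequisite, here tethering. We could therefore book fusion experiments for antibodies that really weaken attachment.

Unchanged binding on ice does not show that attachment is spared. An inhibitor with no cold effect can halve the particles retained at 37°C, although how commonly is unknown. Before booking:

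1. Preincubate virus for two hours at 37°C with antibody, inactive antibody or buffer, and split it between cold and warm assays.
2. Bind the warm set at 37°C for 20 minutes, replace with medium containing the same treatment, and fix 100 minutes later.
3. Count all particles per cell, and separately score capsids lacking envelope label as penetrated.
4. Catalogue an antibody as purely post-attachment only if binding is normal at both temperatures.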